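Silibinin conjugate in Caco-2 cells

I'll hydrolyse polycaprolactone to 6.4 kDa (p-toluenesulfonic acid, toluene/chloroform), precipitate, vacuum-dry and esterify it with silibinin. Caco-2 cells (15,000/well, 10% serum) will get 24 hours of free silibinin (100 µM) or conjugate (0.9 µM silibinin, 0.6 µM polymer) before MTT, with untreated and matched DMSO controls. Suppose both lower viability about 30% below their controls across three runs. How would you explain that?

If your apparent hundredfold gain proved wrong, I would look first at the carrier, because neither control contains it. However, 0.6 µM of a 6.4 kDa polymer is only about 3.8 µg/mL. Polycaprolactone is generally tolerated at far higher concentrations, and even complete hydrolysis would give only about 34 µM hydroxyhexanoic acid in buffered medium. Toluenesulfonic acid left at 1% by weight would contribute roughly 0.2 µM, and solvent residues would be similarly negligible. The carrier would need to be unexpectedly toxic to cost you 30% of the signal.

Your controls would also miss direct MTT reduction by silibinin, which could hide some of the free drug's effect at 100 µM. That might shift the comparison modestly, especially if you leave the treatment medium on, but it cannot explain the fall with the conjugate.

The remaining blind spot is loading. Your figures imply 1.5 silibinin molecules per chain, whereas simple hydrolysis leaves one acid end, so the molecular weight may be approximate or some drug may be unbound. That is worth reconciling, but a 1.5-fold discrepancy cannot account for a 110-fold dose gap.

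Could so little drug be enough? Assuming 100 µL per well, you supply 90 pmol to roughly 30 nL of cells. Uptake of only a few percent would give around 100 µM in that volume. Free silibinin, meanwhile, binds serum and is readily metabolised and exported by Caco-2 cells.

The likeliest explanation is therefore that conjugation delivers silibinin more effectively, probably through uptake or retention of hydrophobic polymer aggregates, with little toxicity from the polymer itself. You can report a similar reduction in MTT signal at about 110-fold less nominal silibinin. A true potency ratio needs dose-response curves, where I would expect polymer alone at 0.6 µM to sit near the untreated control.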